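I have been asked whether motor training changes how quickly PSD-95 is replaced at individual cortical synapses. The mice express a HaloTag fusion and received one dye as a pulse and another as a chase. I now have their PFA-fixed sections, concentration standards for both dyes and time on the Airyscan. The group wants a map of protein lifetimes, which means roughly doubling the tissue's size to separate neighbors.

My lifetimes depend on retained dye, and hot SDS or protease could wash labeled protein away. I'll omit both.

After an hour's anchoring in 0.033 mg/ml acryloyl-X, I'll infiltrate on ice and polymerize at 37°C, using 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide in PBS (APS and TEMED, 2 mg/ml each; 4-hydroxy-TEMPO, 20 µg/ml). Then come three one-hour washes in pure water. This combination should stop near twofold, whereas PBS would leave more synapses merged.

Experience elsewhere is mixed, so I'll verify expansion, cracking and summed fluorescence on one section before calculating anything.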